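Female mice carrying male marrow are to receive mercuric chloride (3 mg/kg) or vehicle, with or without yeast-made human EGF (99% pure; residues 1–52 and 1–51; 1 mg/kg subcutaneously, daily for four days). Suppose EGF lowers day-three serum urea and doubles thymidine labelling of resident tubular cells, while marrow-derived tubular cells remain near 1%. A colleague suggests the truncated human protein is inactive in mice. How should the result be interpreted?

Mature EGF is a 53-residue protein whose receptor-binding shape is held by three disulphide bonds. It needs no glycosylation, and yeast can secrete it correctly folded. The important receptor contacts, including arginine 41 and leucine 47, are all present in the 1–51 and 1–52 forms, so losing the last one or two residues should make little difference. Human EGF also readily activates the mouse receptor, which tubular epithelial cells express and which drives their proliferation after injury.

For inactivity to explain the unchanged marrow contribution, the preparation would have to have failed to stimulate the mouse kidney at this dose and by this route. Treated and untreated animals should then look alike. Instead, thymidine labelling of resident tubular cells doubled, which is the expected response to EGF in the very tissue under study, and serum urea fell. The experiment therefore contains its own evidence of activity. Attributing both effects to the 1% of impurities would require an unknown contaminant to mimic EGF while a generous dose of EGF itself did nothing, which is implausible.

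The colleague's suggestion does not hold. The EGF was active, increased DNA synthesis in resident tubular cells and improved renal function at day three, without detectably increasing the share of tubular cells derived from marrow. At about 1%, those cells are also too few to account for much of the new epithelium. Under this regimen and over this period, the result supports EGF aiding recovery through the kidney's own surviving tubular cells, with direct replacement from marrow remaining a minor contribution.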